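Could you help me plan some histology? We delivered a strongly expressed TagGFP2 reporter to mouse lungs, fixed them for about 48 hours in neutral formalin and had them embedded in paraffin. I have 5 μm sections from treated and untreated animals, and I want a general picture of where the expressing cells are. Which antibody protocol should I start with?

Sections like yours come from cells that filled up with reporter before formalin, solvents and hot wax dimmed it. With so much protein to begin with, a surviving fraction can be enough to see. I would therefore spend an hour looking before spending two days staining.

Take one treated and one untreated slide, reserving their neighbors. Melt the wax briefly at about 60°C. Give them two changes of xylene, then 95% ethanol, 75% ethanol and water, for 3 minutes each. Coverslip in aqueous antifade with DAPI. Above all, leave out heat retrieval, which may destroy the remaining fluorescence.

Locate the airways by DAPI on a widefield microscope and promptly switch to FITC filters. Expose just short of saturation, using identical settings for both slides. Trust cell-shaped signal well above the control, and distrust anything that also glows red.

Stain a reserved section if the signal is faint or missing, or if dim cells matter. Labs have mixed results even with strong expression, so also check your processing once against a stained neighbor from a known positive lung.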